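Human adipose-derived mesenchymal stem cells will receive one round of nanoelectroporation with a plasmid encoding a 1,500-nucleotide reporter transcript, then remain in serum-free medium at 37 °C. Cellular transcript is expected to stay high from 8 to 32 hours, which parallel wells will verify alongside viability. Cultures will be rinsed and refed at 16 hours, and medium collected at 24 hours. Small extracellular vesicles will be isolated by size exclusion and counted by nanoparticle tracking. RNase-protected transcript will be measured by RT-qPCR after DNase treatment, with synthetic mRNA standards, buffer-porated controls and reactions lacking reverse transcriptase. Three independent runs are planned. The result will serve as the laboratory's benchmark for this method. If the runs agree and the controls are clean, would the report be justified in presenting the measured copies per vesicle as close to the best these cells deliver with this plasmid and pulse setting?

Agreement between runs and clean controls would give me reasonable confidence in the measurement itself. DNase and the reactions lacking reverse transcriptase address plasmid carryover, while size exclusion and RNase treatment make free transcript an unlikely source of signal. Serum-free medium removes serum particles, and the viability checks limit concern about debris from dying cells. Nanoparticle tracking misses the smallest vesicles and counts some other particles, but a benchmark can tolerate that if the method stays fixed.

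Calling the value close to the best requires something more, because only vesicles released between 16 and 24 hours are sampled. Everything released earlier is discarded at the rinse. The case for this window is that cellular transcript stays high from 8 to 32 hours. Does a steady amount in the cell imply steady loading into vesicles? It would if packaging simply sampled the cytoplasm and the cells' secretory state remained constant.

A single round of poration gives me reason to doubt that second condition. It injures membranes, admits calcium and provokes repair and stress responses that stimulate vesicle release and then subside. Transcription can begin within hours, so fresh transcript may coincide with this burst well before the rinse. By 16 hours, cells could still be full of reporter RNA yet have returned to releasing ordinary small vesicles, which rarely carry long messages.

An early burst would not necessarily raise copies per vesicle, since extra empty vesicles would dilute the ratio. But if the early vesicles are better loaded, all three runs would miss them equally and agree on an underestimate. Neither the controls nor the cellular transcript measurements would reveal it, and a later method might appear superior merely because its medium was collected sooner.

I suspect earlier loading is higher, although I cannot say by how much. I would report the result as the benchmark for 16 to 24 hours only, and withhold any claim about the best until matched collections from 0 to 8 and 8 to 16 hours have been compared.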